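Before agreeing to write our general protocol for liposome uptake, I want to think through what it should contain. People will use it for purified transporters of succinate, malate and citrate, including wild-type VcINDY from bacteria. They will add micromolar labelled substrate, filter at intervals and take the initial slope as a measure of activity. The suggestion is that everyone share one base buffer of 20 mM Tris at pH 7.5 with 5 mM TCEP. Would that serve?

I should not make TCEP a default. In the cysteine-free version of VcINDY, 5 mM removes all measurable succinate uptake into liposomes. That result does not establish what the wild type or our other carriers will do, but any that respond similarly would be written off as inactive.

Anyone needing TCEP should first measure their buffer's final pH. They should then compare initial uptake with and without neutralised TCEP, included wherever they would normally use it, from purification on. Sodium, potassium and pH must match, and vesicles lacking protein will supply the baseline. Equal, clearly positive rates approve that dose. A drop means leaving it out, or testing again with less TCEP or with β-mercaptoethanol.

Someone at lab meeting is bound to ask, "Do we actually know why it stops transport?" Not for certain. The affected protein has no cysteines to reduce, and β-mercaptoethanol does not inhibit it. The best guess is that TCEP, with three carboxylates, sits at or near the substrate site, while acidification is a competing explanation. I will write the base buffer without reductant and require the comparison from anyone adding TCEP.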